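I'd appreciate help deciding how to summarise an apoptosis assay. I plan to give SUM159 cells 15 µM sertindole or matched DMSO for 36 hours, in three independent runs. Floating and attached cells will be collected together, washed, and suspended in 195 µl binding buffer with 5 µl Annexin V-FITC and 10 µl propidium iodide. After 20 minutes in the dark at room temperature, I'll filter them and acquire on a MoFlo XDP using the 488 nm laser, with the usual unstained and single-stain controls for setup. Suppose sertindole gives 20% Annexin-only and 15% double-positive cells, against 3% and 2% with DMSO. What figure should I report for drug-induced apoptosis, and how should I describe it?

A dying cell first has to reach the tube. Pooling floating and attached cells avoids the main loss, although washing, filtering and debris gating will still remove some disintegrated cells. The percentages therefore describe cells recovered at 36 hours and may somewhat understate cumulative death.

Detachment can also injure healthy membranes and create staining. However, only 5% of DMSO cells are positive, so handling would have to be several times more damaging to treated cells to explain the result. Some added fragility is possible, but it is unlikely to dominate with gentle harvesting.

At the staining step, Annexin-only cells have exposed phosphatidylserine and intact membranes, as expected in early apoptosis. Double-positive cells may have progressed from that state or ruptured by another route, which is plausible with a lysosome-accumulating amphiphile such as sertindole. This ambiguity covers 13 of the 30 added percentage points, so it affects the wording, while the 17-point rise in Annexin-only cells still supports apoptosis.

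The figure to report is a 30 percentage point increase in Annexin V-positive cells, from 5% with DMSO to 35% with sertindole, with the variation across the three runs. It should be broken down as early apoptotic cells rising from 3% to 20% and late apoptotic or necrotic cells rising from 2% to 15%. This supports describing sertindole as inducing apoptosis by Annexin V/PI criteria, without claiming that every double-positive cell died that way or that the death is caspase-dependent.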